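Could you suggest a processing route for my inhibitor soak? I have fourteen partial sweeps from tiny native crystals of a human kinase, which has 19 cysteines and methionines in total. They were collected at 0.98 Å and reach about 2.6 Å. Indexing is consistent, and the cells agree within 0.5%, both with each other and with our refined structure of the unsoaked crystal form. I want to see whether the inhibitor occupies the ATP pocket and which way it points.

Merge the sweeps in AIMLESS as usual, and take your phases from the refined structure you already have. Check completeness, CC1/2 and the batch statistics, and drop damaged frames or any crystal that clearly disagrees with the others.

Pooling small native crystals needs more care when the phases must come from sulfur. That signal is around 1% of the amplitude, so leftover scaling errors can hide it, and remerging with local scaling and anomalous weighting in phenix.scale_and_merge can determine whether the sites are found. You have a model of this very crystal form, and your question depends on ordinary mean amplitudes. No step relies on Bijvoet differences, so an anomalous correlation near zero would be harmless.

Match the indexing to your earlier data and copy over the free reflection set. Remove waters from the pocket, run rigid-body and then restrained refinement, and inspect the mFo−DFc map before adding the inhibitor. If continuous positive density matches its shape, fit it, refine, and check the pose with an omit map.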